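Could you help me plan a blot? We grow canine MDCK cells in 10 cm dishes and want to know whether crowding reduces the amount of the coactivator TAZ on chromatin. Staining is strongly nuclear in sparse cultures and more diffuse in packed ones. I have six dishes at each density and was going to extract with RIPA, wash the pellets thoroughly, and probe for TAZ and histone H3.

Crosslink before you extract. TAZ binds DNA through partners, so RIPA could strip it from both groups while leaving H3 intact. DSP, a cleavable crosslinker, helps such complexes survive.

Give each rinsed dish 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse three times.

Lyse without reductant in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase. Spin at 15,000 × g for 10 minutes at 4°C. Wash five times with PBS, repellet, sonicate in LDS buffer with DTT, and heat at 70°C for 10 minutes.

Load equal cell equivalents and confirm actin depletion. Release by micrococcal nuclease would support chromatin binding better than insolubility alone.

The evidence comes mainly from qualitative human YAP1 blots, and labs see differing losses, so include dishes without DSP and compare the trend with your staining.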